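Routine heating can quietly remove the fragile parts of a biological mixture. Food scientists meet this when they digest the milk protein lactoferrin and heat the product to stop the enzyme. Its antibacterial strength can fall sharply, possibly because active fragments unfold or clump.

Cell biologists meet it when they heat-inactivate serum. The signalling protein Wnt3a then travels less with its serum carrier, which has probably been damaged, and appears mainly in large assemblies. In each case a preparatory step helps to determine the finding.

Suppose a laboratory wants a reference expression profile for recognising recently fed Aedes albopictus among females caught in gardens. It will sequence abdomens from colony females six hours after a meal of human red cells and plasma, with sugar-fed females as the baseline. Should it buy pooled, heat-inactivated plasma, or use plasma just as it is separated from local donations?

A processed material would here define what a natural response looks like, and whatever depends on its least stable ingredients would be underrepresented. Like the weakened digest, heated plasma would give an incomplete picture, and wild females, whose meals nobody heats, might match the reference poorly.

The local plasma is the better choice, because inactivation is a treatment with its own signature. At six hours it shifts hundreds of this mosquito's genes and eliminates a rise in transcripts from its resident bacterium, Wolbachia, although only one population supports this. The laboratory should build its reference on unheated plasma mixed 1:1 with washed cells. Feeding a matched portion, heated at 56°C for 30 minutes, should identify the markers that depend on preparation.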